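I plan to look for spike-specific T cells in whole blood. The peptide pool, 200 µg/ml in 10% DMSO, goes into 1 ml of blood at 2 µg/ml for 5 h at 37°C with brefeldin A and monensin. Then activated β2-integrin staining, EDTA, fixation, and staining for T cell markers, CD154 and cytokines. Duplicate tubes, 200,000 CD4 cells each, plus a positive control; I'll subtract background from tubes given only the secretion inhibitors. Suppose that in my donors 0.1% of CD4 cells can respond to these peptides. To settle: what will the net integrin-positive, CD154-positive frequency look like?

The one thing your peptide tubes receive that your background tubes lack, apart from peptide, is DMSO. You are diluting the stock a hundredfold, about 10 µl into 1 ml, so the final concentration is 0.1%. Appreciable effects on T cell activation generally require several times that, towards 1% or more. To distort your answer, the solvent would have to suppress a good share of responders or make tens of resting cells per tube positive for both markers. Neither is likely over five hours. Matching the DMSO would be tidy, but its absence should not change the result.

EDTA deserves a thought because the active integrin conformation depends on divalent cations. It would strip a ligand-based probe such as ICAM-1 multimers, and used as the anticoagulant it would prevent activation. With heparinised blood and an activation-specific antibody such as m24, which is how I read your sequence, the antibody is already bound and should withstand a brief treatment before fixation. The EDTA then helps by separating responders from the cells they have gripped, keeping them in your singlet gate. Your positive control would expose any wholesale loss of staining.

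Brefeldin A keeps newly made CD154 inside the cell, so surface staining alone would miss much of it. You are staining it after fixation alongside cytokines, so with the usual permeabilisation that retention works in your favour. Integrin activation uses molecules already on the surface and does not need secretion.

I would expect a net integrin-positive, CD154-positive frequency close to 0.1% of CD4 cells, probably a little lower because not every responder will show both markers at five hours. That means up to about 200 events per tube, with counting error of roughly 7% per tube or 5% across the pair. Requiring both markers should keep background to roughly 0.01% or less, leaving a clearly measurable response.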